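An alteration aimed at one activity can hit others, because activities share structures.

In a bacterial kinase, replacing tail tyrosines with phenylalanine should imitate the unphosphorylated protein. It can imitate the phosphorylated form instead, probably because it also breaks a contact between subunits. The inferred effect on polysaccharide production then comes out backwards.

In the fly receptor Robo3, a domain swap intended to stop cleavage leaves cleavage intact, but removes binding to a partner that raises surface levels. Weak signalling could then be mistaken for proof that cleavage matters.

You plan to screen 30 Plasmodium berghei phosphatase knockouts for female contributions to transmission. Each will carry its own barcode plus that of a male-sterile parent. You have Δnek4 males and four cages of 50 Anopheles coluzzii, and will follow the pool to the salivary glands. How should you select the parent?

Here too, an engineered defect may reach beyond its purpose:

- The sterility deletion matches the substitution or swap.
- Male fertility matches phosphorylation or cleavage.
- Development after fertilization matches the overlooked contact, and damage there could distort the phosphatase scores.

Analogy cannot pick the gene, but the limited evidence favours Δhap2. The Δmap2 barcode sits tightly at 50% in blood, then drops and varies widely in oocysts and sporozoites, where faulty development is suspected. Start with Δhap2 and pilot the cross. Divide background reads by background plus target reads in blood, day 12 midguts and day 21 glands. Switch donors if the mosquito values sag or spread.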